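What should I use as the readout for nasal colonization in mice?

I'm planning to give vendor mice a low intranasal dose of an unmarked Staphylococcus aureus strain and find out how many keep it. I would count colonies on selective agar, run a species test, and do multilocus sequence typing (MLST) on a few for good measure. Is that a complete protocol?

Best answer: Plating, a species test and MLST are the usual checks, but all three can pass when your strain has failed to colonize. Purchased mice can yield a different strain of the same sequence type, with no detectable inoculum. MLST reads just seven conserved genes, so it cannot separate the two. The likely cause is a resident that keeps your strain out, although the stranger could also come from your facility or a contaminated dose.

The most important change is to sequence the spa repeat region of what you recover and compare it with verified stock. Here is the full routine.

1. Culture noses and feces from every shipment before dosing. Freeze any isolates and some of the actual inoculum, and spa type both.
2. If carriers turn up, try leaving their cages out or housing them apart.
3. Sham-inoculate some mice from the same shipment and cage them separately, since the arrival screen can miss carriage. Type whatever they yield.
4. At the endpoint, spa type 14 randomly chosen colonies per mouse. The chance that n colonies miss a strain at frequency f is (1 − f)^n, so 14 catch a 20% minority about 95% of the time. Rarer cells can escape you.
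5. Look at where each type appears. One already seen at baseline points to prior carriage, while an unfamiliar one may mean missed carriage or contamination.
6. Multiply total colony-forming units by the fraction matching your strain to estimate its burden.

A resident that shares your spa type will slip through, so use whole-genome comparison or a unique marker if types are shared or you lack baseline cultures. Plain counts would do on a medium verified to grow only a marked strain, but yours is unmarked.

Score a mouse as colonized only when its colonies match your strain and that type is absent from baseline cultures and controls.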